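Reading quickly, I'd take falling hepatitis B surface antigen as proof that a short DNA had hit its target. But short DNA packaged in branched polyethylenimine can lower secretion from liver-derived cells whatever its sequence, possibly by hindering particle release. Untreated cells can't reveal that.

Likewise, an extra antibiotic gene cluster in Streptomyces seems to raise yield through copy number. Yet moving a single copy to that site can do as much, possibly because the location favours expression. Both comparisons credit the intended change with whatever its installation does.

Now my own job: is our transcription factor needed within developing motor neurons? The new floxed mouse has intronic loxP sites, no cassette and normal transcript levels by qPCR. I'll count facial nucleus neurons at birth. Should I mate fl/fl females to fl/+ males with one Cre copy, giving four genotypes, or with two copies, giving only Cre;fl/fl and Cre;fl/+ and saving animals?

My installation is the loxP sites. Like the packaging or the new chromosomal address, they could act alone. Mutants have two engineered alleles in every cell, while controls keep an untouched one. A body-wide recessive defect would therefore pass for a motor neuron requirement.

I'll take the first cross, because it supplies Cre-negative fl/fl pups. A floxed allele can be nearly null without Cre, despite intronic sites, cassette removal and reassuring qPCR. I'll count neurons in all four genotypes, and stain adjacent embryonic sections for transcript and protein before any neurons are lost. If Cre-negative homozygotes have normal protein and anatomy, I can assign a defect to the recombined lineage. If they're partly affected, deletion explains only the excess. If they match the mutants, I can't say where the gene acts.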